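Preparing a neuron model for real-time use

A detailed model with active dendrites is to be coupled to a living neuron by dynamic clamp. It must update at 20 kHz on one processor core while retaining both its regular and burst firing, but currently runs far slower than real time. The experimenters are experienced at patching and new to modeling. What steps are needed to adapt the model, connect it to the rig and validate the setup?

Reduce the model to roughly 10 to 20 compartments and run it as compiled code, aiming for a worst-case computation time of about 25 µs per 50 µs cycle.

1. Save reference responses from the full model, including regular firing, bursts and input resistance.
2. Merge branches, keeping the soma, spike initiation zone and burst-generating dendrite separate. Refit passive properties, then active conductances, and test on unfitted stimuli. Merging can shorten the dendrite enough to remove either firing mode. If one disappears, try a long, thin compartment with dendritic channels between soma and dendrite. Tune its length at your axial resistivity against both modes, since too much length can also stop bursts.
3. Use gating lookup tables, exponential gate updates and a fixed-step implicit voltage solver. Confirm that 50 µs steps reproduce results at 10 µs. If it remains too slow, fit a two-compartment Pinsky-Rinzel-style model.
4. Run it on a real-time platform such as RTXI with a supported acquisition card, keeping disk writes and display outside the loop.
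5. Each cycle, read voltage, advance the model and output the coupling current. Add current limits and an automatic cutoff.
6. Verify signs and gains on the amplifier's dummy cell, then log timing for 30 minutes, including bursts. Accept no missed deadlines.
7. In a neuron, balance the bridge, compensate capacitance, correct the junction potential and raise coupling gradually from zero. Replay the recorded voltage into the full model offline to check agreement.

Ringing at strong coupling usually reflects electrode artifacts or loop delay. Recheck compensation, then try separate recording and injection pipettes.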